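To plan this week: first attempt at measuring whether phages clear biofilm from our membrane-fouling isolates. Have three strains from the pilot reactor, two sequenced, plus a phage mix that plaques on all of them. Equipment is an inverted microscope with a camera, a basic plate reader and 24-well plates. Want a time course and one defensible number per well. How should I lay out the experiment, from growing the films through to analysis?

I'd grow the films first, add phage, and use endpoint crystal violet relative to untreated wells as your number.

- Dilute overnight cultures to OD 0.05 in 1 mL of R2A broth and grow statically for 24 to 48 h at reactor temperature.
- Give each plate three phage and three buffer wells per strain, plus blanks.
- Replace the medium, adding about 10^8 PFU/mL of phage.
- Sacrifice plates at 0, 6 and 24 h, photographing first. Time zero distinguishes removal from stalled growth.
- Wash twice gently, stain with 0.1% crystal violet for 15 minutes, rinse, dry, dissolve in 30% acetic acid and read near 590 nm.
- Subtract blanks, average wells, and repeat on three days (n = 3).

Crystal violet also stains dead material, so add viable counts if killing matters.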